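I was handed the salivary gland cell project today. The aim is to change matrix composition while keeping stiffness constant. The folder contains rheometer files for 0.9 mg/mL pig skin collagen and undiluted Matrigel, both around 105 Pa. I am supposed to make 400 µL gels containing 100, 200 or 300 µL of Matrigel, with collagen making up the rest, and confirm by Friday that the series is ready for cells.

I notice that the last two recipes leave only 0.45 and 0.23 mg/mL collagen. Such sparse fibrils will connect poorly, and diluted Matrigel probably cannot make up for that. I therefore expect about 105 Pa with 100 µL, but less than either pure gel with 200 or 300 µL. The evidence for those cutoffs is slim, so I will measure G′ on three gels per recipe before approving anything. If they soften, I will hold final collagen constant using a stronger stock and check the stiffness again.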